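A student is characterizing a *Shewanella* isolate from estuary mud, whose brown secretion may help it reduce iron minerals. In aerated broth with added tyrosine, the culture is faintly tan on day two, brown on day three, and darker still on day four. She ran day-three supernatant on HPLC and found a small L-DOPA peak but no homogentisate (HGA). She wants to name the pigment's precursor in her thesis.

**1. Does her chromatogram exclude pyomelanin, given that the culture was still darkening?**

No. Free HGA can be almost gone long before the colour stops deepening, probably because it oxidizes quickly and the products continue to polymerize. Expect that a sample taken half a day after the first tint may have lost most of its signal. The L-DOPA peak does not settle the matter either, because bacteria can release L-DOPA without making pigment.

**2. How should she repeat the measurement?**

The change that matters most is to harvest a fresh culture at the very first tan colour. She can find that point by eye or by following filtered supernatant at 400 nm. A single sample belongs there, with no added wait. Preferably, she should sample before, at and after onset, at intervals of 12 h or less.

She should spin each sample at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store it at −20°C. For analysis, she dilutes it threefold in 10 mM acetic acid, passes it through a 0.45 µm filter, and injects 20 µL onto a C18 column (4.6 × 250 mm, 5 µm). The eluent is 90% 10 mM acetic acid and 10% methanol at 1 mL/min. She monitors HGA at 290 nm and L-DOPA at 260–280 nm, comparing retention times with her own standards.

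**3. What would make her conclusion secure?**

She should confirm peaks by spiking or by negative-ion electrospray mass spectrometry, with m/z 167 for HGA and 196 for L-DOPA. An unpigmented relative helps link precursor to pigment. The strongest evidence would be that deleting *hppD* removes both HGA and colour and that complementation restores both. Because the timing advice comes mainly from one *Aeromonas* strain, she needs her own time course before trusting a negative result in *Shewanella*.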